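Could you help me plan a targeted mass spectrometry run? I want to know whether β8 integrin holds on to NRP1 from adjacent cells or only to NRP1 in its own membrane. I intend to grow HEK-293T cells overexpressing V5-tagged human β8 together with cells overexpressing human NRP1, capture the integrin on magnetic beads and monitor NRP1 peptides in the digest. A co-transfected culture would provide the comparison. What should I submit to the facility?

Submit an additional co-culture whose integrin cells also express rat Nrp1. Without added Nrp1 in those cells, the neighbour's NRP1 is undetectable in β8 precipitates, so your planned mix could wrongly suggest same-cell binding alone. This is known only from unquantified blots of this pair, and running both mixes will show what your instrument detects.

1. Transfect the populations separately, trypsinize and mix at 24 hours, and harvest 48 hours later.
2. Monitor peptides unique to human NRP1, since shared peptides cannot identify the cell of origin. Confirm that rat Nrp1 does not produce those signals.
3. For each mix, include empty-vector neighbours to measure background, including any endogenous human NRP1.
4. Also lyse the two populations separately, combine them and capture β8 to measure association in the tube.
5. Divide each human NRP1 signal by the recovered β8 signal.

If either control rivals its co-culture, make no intercellular claim. If only the rat Nrp1 co-culture is positive and its controls are clean, report evidence for an intercellular complex requiring Nrp1 in the integrin cells, with protein or plasmid transfer still possible.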